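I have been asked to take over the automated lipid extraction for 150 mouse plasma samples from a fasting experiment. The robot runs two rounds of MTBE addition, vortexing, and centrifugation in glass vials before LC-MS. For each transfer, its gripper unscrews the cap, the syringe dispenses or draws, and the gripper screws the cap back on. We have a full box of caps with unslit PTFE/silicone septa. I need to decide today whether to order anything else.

I will use the caps we have and keep the current needle.

The case that would worry me is one where a needle repeatedly passes through the septum and the vial is then vortexed with MTBE. The punctures fracture the PTFE, the solvent reaches the silicone, and polysiloxanes end up in the extract. That calls for plain PTFE discs, plus a conical side-port needle to avoid coring them.

Our gripper takes the cap off for every transfer, so nothing ever punctures these septa. During mixing, the MTBE meets an intact PTFE face, while the silicone stays behind it and provides a good seal against a volatile solvent. Changing the closure would fix nothing, and the needle has no disc to core.

I will therefore prepare the batch normally. I will add labeled internal standards before extraction, check that the gripper tightens the caps properly, and run both extraction rounds. The usual process blanks and pooled quality controls will go along with the samples, and I will review background, recovery, precision, and carryover before releasing the data.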